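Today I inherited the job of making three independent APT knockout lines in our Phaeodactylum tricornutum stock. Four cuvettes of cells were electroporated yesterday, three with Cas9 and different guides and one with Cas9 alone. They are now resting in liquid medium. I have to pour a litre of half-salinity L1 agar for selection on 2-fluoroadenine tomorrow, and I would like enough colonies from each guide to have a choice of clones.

My litre needs 1.53 mg of 2-fluoroadenine (10 µM) and also 5 mg of adenine free base (5 µg/ml). I was tempted to skip the adenine, since it makes wild-type cells sick and my mutants will have lost its salvage enzyme. That reasoning would cost me colonies: fresh knockouts recover considerably better with it, and the selection holds. The size of the gain is not well established, so I will pour a few extra plates without adenine, compare confirmed mutants from equal inocula, and check that the Cas9-only sample leaves both media clear.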